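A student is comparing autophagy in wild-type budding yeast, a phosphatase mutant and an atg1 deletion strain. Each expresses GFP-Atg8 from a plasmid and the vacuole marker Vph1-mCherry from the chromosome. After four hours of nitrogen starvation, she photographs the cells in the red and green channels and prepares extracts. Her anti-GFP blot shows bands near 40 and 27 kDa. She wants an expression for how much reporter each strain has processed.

Start from what survives digestion. Autophagy carries the reporter into the vacuole, where Atg8 is degraded and the compact fluorescent tag persists. When RFP and GFP are fused in tandem, they can survive together as a product of about 54 kDa, and scoring only free GFP can miss the processing. Here, mCherry is on a separate protein. The reporter carries GFP alone, so ordinary free GFP is the correct readout.

Let U be the number of intact reporter molecules and C the number of cleaved molecules whose GFP remains. Each contains one GFP. With similar transfer and unsaturated detection, the background-subtracted intensities are approximately I40 = kU and I27 = kC, where k reflects loading and exposure. Dividing cancels k:

Fraction processed = C / (C + U) = I27 / (I27 + I40).

She should calculate this for each starved strain. The atg1 deletion should give almost no free GFP, confirming that the band depends on autophagy. A reproducible drop in the phosphatase mutant relative to wild type then indicates reduced processing. Because synthesis and eventual GFP loss also affect the bands, the fraction serves for comparison and is not an absolute rate.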